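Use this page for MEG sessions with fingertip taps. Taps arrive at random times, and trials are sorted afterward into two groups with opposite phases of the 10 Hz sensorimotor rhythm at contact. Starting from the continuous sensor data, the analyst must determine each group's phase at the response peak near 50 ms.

The natural first choice is zero-phase filtering with a Hilbert transform. However, correctly sorted groups can then nearly coincide by 50 ms, probably because later responses smear backward.

1. Cut raw epochs ending at contact for sorting, and at the peak for reporting, so nothing later contributes.
2. Obtain phase causally: take the FFT, zero negative bins, double positive bins, apply a causal 7.5–12.5 Hz filter's complex response, invert, and keep the final angle. It chiefly tracks pre-tap activity.
3. Compare both methods, since the effect's size in MEG is uncertain. Convergence alone never justifies re-sorting.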